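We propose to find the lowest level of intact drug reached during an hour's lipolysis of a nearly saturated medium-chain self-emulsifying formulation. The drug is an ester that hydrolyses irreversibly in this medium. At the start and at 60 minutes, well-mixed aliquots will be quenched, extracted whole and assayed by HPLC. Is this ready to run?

Reviewer's comment: Seeking a minimum at the endpoint caught my eye, since recovery can conceal an early fall. That happens to aqueous concentrations in these formulations. They can peak in dispersion and plunge as digestion sends drug into dense oil and precipitate, then partly rebound, which calls for samples before enzyme and about 5 minutes after.

But a hidden trough requires a way back. Your whole-sample extraction counts drug in every phase, and hydrolysed drug cannot re-form. The amount intact can only hold steady or decline, so the last sample gives the minimum. Run it as written, correcting for enzyme and titrant volumes as usual.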